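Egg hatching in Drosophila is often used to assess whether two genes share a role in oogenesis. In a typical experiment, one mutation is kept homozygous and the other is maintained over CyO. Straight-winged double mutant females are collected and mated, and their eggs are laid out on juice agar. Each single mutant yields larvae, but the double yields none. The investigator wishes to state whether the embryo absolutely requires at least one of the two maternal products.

Such counts arise over three generations: balanced parents, their homozygous daughters, and the eggs those daughters lay. All the eggs share one stock history, so any effect of that history is confounded with genotype, however many are scored.

Losing the balancer does not guarantee losing its influence. In C. elegans, mus-81; him-6 and slx-1; him-6 give no viable progeny when derived from him-6/nT1, but about 15–20% with the chromosome I mutation over hT2, the preferred arrangement. The cause is unknown, background effects are not fully excluded, and this does not establish any such effect of CyO. The fly result needs its own check.

Derive the females again using a different balancer, preferably over the other locus, or from unbalanced parents with genotyping. Keep the mates and conditions the same, and calculate hatched eggs divided by eggs laid for each route. If larvae appear, attempt to propagate a genotyped line and test a second allele. Report both routes, favoring the one these checks support. Until then, attribute the zero to the particular stock, name its balancer, and state that it may contribute.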